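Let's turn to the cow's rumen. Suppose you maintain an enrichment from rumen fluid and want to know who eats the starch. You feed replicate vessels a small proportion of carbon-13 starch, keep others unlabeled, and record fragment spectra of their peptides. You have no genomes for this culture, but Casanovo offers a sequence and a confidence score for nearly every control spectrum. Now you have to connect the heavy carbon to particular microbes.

How many of those sequences should you search against? Most of you will say all of them, since decoys deal with mistakes. But imagine that the software reads a peptide correctly once and, another time, swaps two neighboring residues. Both versions weigh the same, and the impostor was tailored to your data. It can beat the real sequence, and it easily beats a decoy. Your heavy carbon now belongs to the wrong microbe, or to nobody. Throw that match away and you have only a hole.

So keep the impostors out from the start. Retain scores above 0.99, search the peptides whole at a one percent false discovery rate, then measure incorporation and assign taxa. You sacrifice some good sequences, yet you can finish with more correct labeled peptides, roughly as many as genomes would provide.

That experience comes from fairly simple communities. For yours, redo the entire search at several thresholds, watch which spectra change hands, and pick the threshold giving the most replicated labeled peptides that match plausible rumen proteins.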